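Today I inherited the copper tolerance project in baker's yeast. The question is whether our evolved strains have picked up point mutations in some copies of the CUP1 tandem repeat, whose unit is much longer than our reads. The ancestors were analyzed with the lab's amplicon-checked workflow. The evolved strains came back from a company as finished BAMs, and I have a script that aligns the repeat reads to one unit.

That script only sees reads the company's alignment placed at CUP1. It cannot undo omissions or wrong inclusions, so pipeline differences could masquerade as evolution. Before extracting anything, I will group each entire BAM by read name, convert it to paired FASTQ, and remap genome-wide with our validated aligner, version, options, and reference. An "equivalent" aligner is no guarantee. I don't know how large the effect is in yeast, so I will skip remapping only if the headers confirm an identical pipeline or several strains give matching calls both ways.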